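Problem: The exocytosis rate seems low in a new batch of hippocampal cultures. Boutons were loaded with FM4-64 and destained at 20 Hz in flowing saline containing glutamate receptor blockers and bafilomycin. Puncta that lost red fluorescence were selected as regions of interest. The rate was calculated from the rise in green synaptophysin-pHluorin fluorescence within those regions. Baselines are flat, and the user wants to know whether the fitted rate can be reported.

The usual first move is to inspect the fit and accept it if it describes the trace, and that is right here. Subtract the green baseline, normalize to the plateau, and fit F(t) = 1 − exp(−kt). Check that the residuals show no trend, the detector is not saturated and stimulation is reliable. Then report k with the temperature and stimulus frequency.

A falsely low rate is a concern when the number comes from FM4-64 loss. That dye can stay in the membrane through retrieval despite perfusion, leaving fusions undercounted. Such measurements call for a scavenger such as Captisol during the train and, because findings differ among labs, a check that FM2-10 destains no faster.

In this experiment, however, the red dye only located the boutons. The kinetics came from pHluorin, which brightens when fusion neutralizes the vesicle lumen, while bafilomycin prevents reacidification. No dye has to leave the membrane for a vesicle's first fusion to register. Proceed with the existing recordings and the same saline.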